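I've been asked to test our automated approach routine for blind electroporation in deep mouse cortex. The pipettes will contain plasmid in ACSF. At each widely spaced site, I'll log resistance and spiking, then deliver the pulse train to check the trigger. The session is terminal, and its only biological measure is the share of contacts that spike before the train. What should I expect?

This resembles a known trap, in which cells are opened into a fluid suited to their outsides. That may injure them, though the mechanism is unproven. In mouse cortex, ACSF can leave no labelled neurons days later, which is why labelling calls for potassium gluconate.

My cells might suffer too. But each is scored before its train, and I'm collecting no expression data, so its later fate can't change my number. Cell detection works in ACSF.

I'll keep the ACSF and expect most good contacts, though not all, to prove to be neurons. I'll set the routine to halt at an 8–10% resistance rise, release pressure and record for two minutes. Silent contacts will get brief current pulses to evoke spikes before I score them.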